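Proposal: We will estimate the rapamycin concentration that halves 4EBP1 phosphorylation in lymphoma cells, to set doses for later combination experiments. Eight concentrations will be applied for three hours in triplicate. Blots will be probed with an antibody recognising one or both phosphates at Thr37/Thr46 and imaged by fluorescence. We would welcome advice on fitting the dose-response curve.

Review: The quantity being fitted is a composite, and composites mute any effect that their ingredients don't share. Psychologists see this with rubber hands: a wrong-sided one weakens the feeling of ownership but largely spares illusory touch, so a combined score understates the change.

Your ingredients may even oppose each other, with singly phosphorylated 4EBP1 accumulating as the doubly phosphorylated form declines. The curve could then plateau early, prompting needlessly high doses.

A shallow curve from this antibody is therefore insufficient evidence of resistance. Please use the antibody to capture the peptide spanning both sites from 100–200 µg of digested lysate, spiked equally with heavy standards for each form. Quantify each against its standard by mass spectrometry, normalise to total 4EBP1, and plot two curves, stating which form your half-inhibitory concentration describes.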